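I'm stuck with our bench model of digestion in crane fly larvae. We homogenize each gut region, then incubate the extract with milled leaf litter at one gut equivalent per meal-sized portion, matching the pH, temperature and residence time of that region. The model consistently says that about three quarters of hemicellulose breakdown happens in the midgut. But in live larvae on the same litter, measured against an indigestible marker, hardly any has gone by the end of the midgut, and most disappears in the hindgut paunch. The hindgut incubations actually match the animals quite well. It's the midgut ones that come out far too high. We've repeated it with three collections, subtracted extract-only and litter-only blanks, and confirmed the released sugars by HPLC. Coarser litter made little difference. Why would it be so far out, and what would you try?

My best bet is that homogenizing the midgut releases enzymes that never touch the litter in a living larva. They could be inside cells, in the caeca or outside the peritrophic membrane. Your model would then measure real hydrolysis, as the HPLC shows, from contact the animal doesn't allow. In the paunch, microbes and litter already mix, so homogenizing changes less.

Test this with about ten fresh, unfrozen midguts. Lift out the peritrophic tube with its food, and collect the surrounding fluid and the rinsed wall with caeca separately. Incubate each with litter at one gut equivalent, homogenizing only the tissue, alongside your usual extract. Give each its own blank. If the tube contents match the animals and the excess lies elsewhere, rebuild the midgut step around unhomogenized contents.

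If the contents are also too active, check these in order:

- The pH may drift. Midguts of litter-feeding crane flies can reach about pH 11, and litter and absorbed carbon dioxide can pull a tube down to where hemicellulases work much better. Measure pH at the end, and repeat in sealed tubes with 100 mM CAPS if your target is 10 to 11.
- Dilution or air may relieve inhibition present in the gut. Compare buffer with nearly undiluted gut fluid, in air and under nitrogen, and adopt the more lifelike conditions if activity falls.
- The two methods may count different things. Soluble fragments count as breakdown on the bench, but as remaining hemicellulose if you hydrolyze whole digesta. Measure the washed, insoluble residue in both. This is less likely to be the whole explanation, because your hindgut model already accounts for the loss there.

If none of these closes the gap, incubate intact, ligated midguts from fed larvae for one residence time, alongside homogenized ones, and compare hemicellulose loss against time-zero guts. That directly tests whether gut structure matters. Meanwhile, trust the marker data for where hemicellulose disappears, and report the homogenate figures as potential activity.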